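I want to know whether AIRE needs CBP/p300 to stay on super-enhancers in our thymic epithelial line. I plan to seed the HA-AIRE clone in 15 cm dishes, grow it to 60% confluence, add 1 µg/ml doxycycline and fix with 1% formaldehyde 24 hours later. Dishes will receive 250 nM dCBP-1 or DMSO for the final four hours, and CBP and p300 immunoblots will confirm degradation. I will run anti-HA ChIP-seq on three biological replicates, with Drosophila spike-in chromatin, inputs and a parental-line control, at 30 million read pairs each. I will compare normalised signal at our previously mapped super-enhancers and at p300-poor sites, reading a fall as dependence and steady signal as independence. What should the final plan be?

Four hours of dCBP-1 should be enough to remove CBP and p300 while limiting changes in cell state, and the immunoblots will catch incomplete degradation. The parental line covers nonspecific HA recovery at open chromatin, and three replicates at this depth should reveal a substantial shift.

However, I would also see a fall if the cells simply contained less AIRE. Could my other reading fail in the same way? ChIP signal reflects both the amount of protein and how well each molecule binds, so extra AIRE could hold the signal steady while binding weakens. Half as much protein again could hide a one-third loss. A drug that disturbs transcription throughout the cell might move my transgene in either direction, and equal doxycycline does not guarantee equal protein. Neither the spike-in nor the CBP and p300 blots would reveal that.

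I will first quantify nuclear HA-AIRE by immunoblot after the exact induction and treatment schedule. If the degrader changes it, I will titrate doxycycline in that arm, downwards for a rise and upwards for a fall, until it matches DMSO. Dividing signal by abundance would be unreliable because binding need not be linear. I will then run the ChIP, confirming matched AIRE and degradation in sister dishes. Only then will a preferential fall at super-enhancers support dependence, or steady signal suggest independence over these four hours.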